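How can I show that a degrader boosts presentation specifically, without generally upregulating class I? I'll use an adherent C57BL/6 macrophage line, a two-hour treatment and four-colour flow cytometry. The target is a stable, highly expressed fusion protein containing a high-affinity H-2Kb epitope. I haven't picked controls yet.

**Best answer:** Ask whether each candidate control shares the pathway you're perturbing, because such controls can move when the experiment works. Prolonged treatment with some AKT inhibitors lowers total AKT, so insisting on a constant total throws out good blots.

Total H-2Kb sets that trap for you. A specific response could raise it, and you would wrongly call that general upregulation.

Peptide supply probably caps surface class I, so degrading one abundant, strongly presented protein can expand its allotype's total, though the evidence is sparse. Use H-2Db as your negative control, and compare degrader with vehicle in antigen-free parental cells too. Both should stay flat. Subtract parental staining from the epitope signal, and report H-2Kb alongside it, without dividing by it or requiring it to hold steady.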